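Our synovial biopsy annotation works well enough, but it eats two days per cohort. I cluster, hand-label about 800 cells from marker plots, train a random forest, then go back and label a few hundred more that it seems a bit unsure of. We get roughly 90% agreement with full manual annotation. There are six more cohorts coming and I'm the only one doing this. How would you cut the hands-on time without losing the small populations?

Stop retraining from scratch. Pool your finished cohorts into one reference and transfer labels with Seurat or scANVI, or train a custom CellTypist model. Test it by holding out one fully annotated cohort and checking recall per type, since 90% agreement can hide a missing population.

For each new cohort, remove doublets, overcluster and approve clear clusters from one marker dot plot. Hand-label only 100 to 200 cells in batches of 25, choosing the most uncertain across clusters. Sticking to a band of cells the model is only a bit unsure of can be worse than picking at random, probably because it skips the hardest cases and covers less of the population.

Protect small populations by checking about ten predicted cells from each, and inspect any cluster whose markers contradict its label, such as mast cells or plasmacytoid dendritic cells absorbed into a neighbor. Add the corrections to your reference. I would budget half a day per cohort after setup.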